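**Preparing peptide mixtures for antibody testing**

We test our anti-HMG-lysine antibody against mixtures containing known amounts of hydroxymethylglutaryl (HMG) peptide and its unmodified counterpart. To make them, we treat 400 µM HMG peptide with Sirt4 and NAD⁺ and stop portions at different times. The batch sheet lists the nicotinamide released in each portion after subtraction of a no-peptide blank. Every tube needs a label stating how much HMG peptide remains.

1. **Do not subtract nicotinamide directly from starting peptide.** Besides being deacylated, HMG peptide makes Sirt4 hydrolyze NAD⁺ while the modification stays attached. Expect only about two fifths of the nicotinamide to represent product. The blank contains no peptide, so this extra hydrolysis never occurs in it.

2. **Collect starting and final aliquots over the interval used for the nicotinamide reading.** Mix each with an equal volume of 0.5% trifluoroacetic acid. Stopping the enzyme ensures that both measurements describe the same extent of reaction.

3. **Measure both peptide forms by reverse-phase HPLC or LC-MS.** Use standards and correct for the quench dilution. Even a good substrate can waste NAD⁺, so you need actual concentrations.

4. **Work out the share that gave product.** Use f = deacylated peptide formed / blank-corrected nicotinamide released. Check early and late portions, because a single factor serves the series only if it stays constant.

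5. **Check the peptide balance and run an acetyl peptide control.** Substrate loss should match product gain, and the control should yield about one product per nicotinamide. A shortfall there points first to calibration or recovery problems.

6. **Calculate each label as remaining HMG peptide = starting peptide − f × nicotinamide.** Suppose f is 0.4 and a portion contains 300 µM nicotinamide. It holds 120 µM product and 280 µM HMG peptide before dilution. Direct subtraction would give 100 µM, so a mixture that is 70% modified would be labeled 25% modified, making the antibody seem more sensitive than it is.

7. **Use an assumed f of 0.4 only for rough planning.** Support for it is limited, and sequence or conditions may shift it. Measure the peptides directly in every tube used as a quantitative standard, since those readings need no correction. Determine f afresh for any other sirtuin, acyl group or whole protein.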